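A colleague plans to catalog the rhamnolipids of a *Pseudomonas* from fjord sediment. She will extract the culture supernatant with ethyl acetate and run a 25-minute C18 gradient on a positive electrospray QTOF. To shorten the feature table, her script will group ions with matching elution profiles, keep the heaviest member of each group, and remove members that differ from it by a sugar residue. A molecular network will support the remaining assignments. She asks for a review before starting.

The extraction and acquisition are reasonable, but the rule that keeps the heaviest ion must change. It could delete the principal rhamnolipids and replace them with compounds for which there is little evidence.

In extracts from an Arctic strain of this genus, mono-rhamnolipid peaks carry weak signals that are heavier by one rhamnosyl residue, 146.058 Da. These read as di-rhamnolipids with the same chains, yet only mono-rhamnolipid is detectable by NMR after purification. Her script would keep the wrong member of every such pair. The network would offer no protection, because the heavier ions appear there as well. They probably arise by rhamnose addition in the source, although low levels of unresolved di-rhamnolipid have not been ruled out.

Whether her strain behaves this way is open, so I recommend the following revisions.

1. Have the script mark pairs 146.058 Da apart and preserve both members.
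2. Confirm that the 25-minute gradient resolves a mono- and di-rhamnolipid standard mixture, and adjust it if necessary.
3. Analyze the mixture beside the extract with roughly equal mono-rhamnolipid loading.
4. Superimpose the traces for sodiated Rha-C10-C10, m/z 527.319, and sodiated Rha-Rha-C10-C10, m/z 673.377. A minor 673 response within the standard's separated mono peak indicates that the QTOF is producing it.
5. Examine retention for every pair with identical chains. A di-rhamnolipid eluting independently at its standard's position belongs in the catalog.
6. For a firm identification of the dominant product, purify its peak and count the anomeric NMR signals. A mono-rhamnolipid gives just one, with its proton near 4.6–4.8 ppm and its carbon near 99–100 ppm.

With these changes she should proceed. Where a weak heavier ion is confined to its partner's peak, she should catalog the mono-rhamnolipid and label the extra ion as a suspected artifact in both the table and the network.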